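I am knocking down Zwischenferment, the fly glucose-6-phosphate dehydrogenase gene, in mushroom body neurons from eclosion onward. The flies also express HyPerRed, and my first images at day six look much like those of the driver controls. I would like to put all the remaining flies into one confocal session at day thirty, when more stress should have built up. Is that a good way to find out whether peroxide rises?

Split the cohort. Prolonged knockdown may extinguish HyPerRed more than ageing does, making stressed neurons look low in peroxide. The evidence is thin and the onset unknown, so check every genotype at several ages against sensorless brains. Challenge permeabilized tissue, starting with 600 µM peroxide followed by 10 mM pyruvate, and compare only ages when all groups are visible and responsive. Count dark brains per genotype as unmeasurable. At day thirty, stain reserved brains for 4-hydroxynonenal and divide by N-cadherin in a defined region to measure lipid damage independently of the sensor.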